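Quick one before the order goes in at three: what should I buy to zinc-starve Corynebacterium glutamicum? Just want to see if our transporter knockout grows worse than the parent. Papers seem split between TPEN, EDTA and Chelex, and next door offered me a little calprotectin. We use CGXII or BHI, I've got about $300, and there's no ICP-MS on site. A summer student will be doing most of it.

Buy the smallest pack of TPEN (50 to 100 mg is plenty), plus zinc sulfate if you have none, and spend the rest on disposable plastic culture tubes or flasks. I'd use CGXII with zinc left out of the trace elements, adding TPEN only if needed. Omission alone may separate the strains, and it's the easiest experiment for a student. Check before three that you have the individual salts to make that trace mix.

Have the student use ultrapure water and plastic throughout, wash the cells twice, and preculture overnight in zinc-free CGXII to run down their stores. Then inoculate parent and knockout at about OD 0.5 to 1 in shaken cultures, with no added zinc or with 10 µM, and follow growth at 30 °C for 24 to 48 hours using three independent cultures. Keep the usual iron, manganese and protocatechuate. If both grow equally well, passage once more without zinc.

If they still match, try TPEN at 0, 1, 2.5, 5, 10, 25 and 50 µM. Make a 10 mM stock in DMSO or ethanol, freeze aliquots, and match the solvent in all cultures. TPEN binds other metals too, so include a rescue with zinc in slight excess over the chelator. A knockout that falls behind without zinc and recovers with it answers your question without ICP-MS, and complementation can later tie that to the gene.

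I'd skip EDTA because it is less selective, although it's a reasonable fallback if it's on your shelf and TPEN is backordered. Chelex is worth buying later only if background zinc proves stubborn, since it adds handling and you must replace the other metals it strips. Pass on the calprotectin for now, as a small amount won't cover optimization, and keep BHI for reviving the strains because its zinc content is high and variable.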